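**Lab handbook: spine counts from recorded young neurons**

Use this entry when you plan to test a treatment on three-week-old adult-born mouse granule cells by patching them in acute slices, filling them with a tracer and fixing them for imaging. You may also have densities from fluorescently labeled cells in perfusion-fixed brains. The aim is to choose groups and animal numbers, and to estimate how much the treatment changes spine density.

1. **Start by giving filled cells their own filled controls.** These neurons show a little above half the spine density of their perfusion-fixed counterparts. Against a perfused control, an inert treatment can look harmful and a real increase can vanish.

2. **Handle the groups alike.** Match marker, brightness, time since slicing, filling duration and fixation. If spines withdraw during slicing or filling, unequal timing could bias the comparison, and if thin spines are being overlooked, unequal labeling could. Never accept brightness alone as assurance, because very bright cells can still give low counts.

3. **Measure the gap before moving numbers between preparations.** For control and treated groups, collect perfused tissue, unpatched slice cells and neurobiotin-filled cells, all expressing GFP. Use one anti-GFP stain and match cell age, dendritic layer and imaging depth, so that these do not confound the check. Count the fill channel too.

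4. **Read the counts in pairs.** Perfused against unpatched cells tests the slice preparation. Unpatched against filled cells, both in GFP, tests for a deficit specific to patched cells. GFP against fill tests the label. Where the counts agree, no correction is needed.

5. **Plan for a smaller difference.** If you count in the middle molecular layer after cutting in cold choline solution, filling briefly and fixing in paraformaldehyde with sucrose, use perfused density × 0.56 as a placeholder. Size the groups for the correspondingly reduced difference, and substitute your own factor when available. For another protocol, age or cell type, measure before correcting.

6. **Compare ratios before transferring them.** With neuroligin-1 overexpression, treated divided by control is similar in both preparations, although the absolute gain is about halved in filled cells. If your treatment's ratios also agree, you can carry them across.

7. **Keep the results separate.** A pooled mean shifts with the mix of preparations. Report each preparation's densities and ratio, and base your conclusion on the comparison with filled controls.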